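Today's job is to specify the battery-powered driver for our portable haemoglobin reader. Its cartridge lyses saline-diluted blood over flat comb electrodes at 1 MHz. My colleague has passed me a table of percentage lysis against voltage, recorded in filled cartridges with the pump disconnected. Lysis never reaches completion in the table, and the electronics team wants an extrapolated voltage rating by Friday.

I can't size a driver from this table. Without flow, negative dielectrophoresis moves cells to the weak field above each electrode's middle, where they withstand voltages that would destroy cells swept across the edges. Extrapolating could badly oversize the electronics.

I'll remeasure while pumping continuously, stepping down from high voltage in short runs well below 50 °C. After several transit times, I need cells arriving at the inlet, none at the outlet, and no buildup between. Repeating across speeds gives a minimum for each. The rating must cover our fastest operating flow.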